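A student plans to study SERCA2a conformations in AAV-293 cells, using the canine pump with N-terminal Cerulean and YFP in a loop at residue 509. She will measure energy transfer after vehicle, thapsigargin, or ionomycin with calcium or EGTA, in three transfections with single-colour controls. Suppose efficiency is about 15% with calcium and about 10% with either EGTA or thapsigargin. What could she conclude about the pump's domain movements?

She could conclude that calcium shifts the tagged pump towards a conformation in which the two probes are, on average, closer together or more favourably oriented. The natural interpretation is that the cytoplasmic headpiece becomes more compact with calcium and is more open when calcium is removed or thapsigargin is bound, provided the difference holds across her three transfections.

The N-terminal Cerulean reports on the actuator domain, while YFP at residue 509 reports on the nucleotide-binding domain. Transfer rises steeply as the probes approach. Taking a Förster radius of roughly 50 Å, efficiencies of 10% and 15% correspond to about 72 and 67 Å, an apparent approach of roughly 5 Å. This is a population average for the fluorophores, so it gives only an approximate scale for the domain movement.

One might wonder whether two bulky proteins prevent the pump from moving normally. To overturn the interpretation, they would have to lock it or make it respond in a different way. A locked or misfolded pump should give much the same signal under every treatment. Here the signal changes with calcium, which binds in the membrane region far from either tag, so communication with the headpiece is retained. Two different ways of favouring the calcium-free state, chelation and a specific inhibitor, also give the same lower value. The tags could still slow turnover or alter the size of the shift, but she is comparing conformations of the same construct under imposed conditions, and that does not require a normal pumping rate.

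The agreement between thapsigargin and EGTA is especially informative because thapsigargin usually raises cytosolic calcium while holding SERCA in a calcium-free E2 state. The signal therefore follows the state of the pump, supporting a calcium-dependent approach of the actuator and nucleotide-binding domains.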